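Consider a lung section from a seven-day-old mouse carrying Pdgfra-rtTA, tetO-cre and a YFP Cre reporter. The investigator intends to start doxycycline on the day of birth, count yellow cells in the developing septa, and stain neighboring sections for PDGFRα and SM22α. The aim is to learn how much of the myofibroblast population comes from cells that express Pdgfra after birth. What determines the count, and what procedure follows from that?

Inject every pup intraperitoneally with 100 mg/kg doxycycline at P0. The reason follows from how a cell becomes yellow. Doxycycline must reach it and activate rtTA, which drives enough Cre to switch on the reporter permanently.

Suppose a fraction f of myofibroblasts belongs to the lineage, and a fraction e of those becomes labeled. Ignoring background, the observed labeled fraction is f × e. A low e therefore looks like a small f.

Now e depends on the drug inside the pup. Newborns eat no pellets, so anything fed to or injected into the dam must arrive through milk. That transfer is presumed to be poor, although the evidence is thin. Direct injection bypasses it.

Since mg/kg equals µg/g and mg/mL equals µg/µL, the volume in microliters is dose × weight ÷ concentration. A 1.3 g pup given a 10 mg/mL solution needs 100 × 1.3 ÷ 10 = 13 µL. Follow with 625 mg/kg doxycycline chow for the dam from P0 to P7. Finally, check efficiency by counting the share of PDGFRα-positive cells that are yellow.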